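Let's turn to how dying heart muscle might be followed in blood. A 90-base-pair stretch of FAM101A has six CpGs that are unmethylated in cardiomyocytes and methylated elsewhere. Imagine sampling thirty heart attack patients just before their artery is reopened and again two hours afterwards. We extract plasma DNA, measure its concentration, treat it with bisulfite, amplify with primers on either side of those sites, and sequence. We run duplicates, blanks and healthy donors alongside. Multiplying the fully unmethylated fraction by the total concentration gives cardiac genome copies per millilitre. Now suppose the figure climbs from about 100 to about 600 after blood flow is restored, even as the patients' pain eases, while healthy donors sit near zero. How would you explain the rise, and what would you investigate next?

What we count is plasma DNA reading as unmethylated at all six sites. Without cardiac DNA, we would need rare unmethylated molecules from other tissues, or six conversion errors together. Healthy donors show that this background is tiny, so even a surge of leukocyte DNA is unlikely to supply 500 extra copies. Such a surge would dilute the cardiac fraction, but multiplying by total DNA compensates.

Could bisulfite treatment and PCR favour one form? They could, and defined mixtures would calibrate the absolute numbers. But both samples undergo the same chemistry, so a consistent bias largely cancels in their ratio. Manufacturing this rise would take a roughly sixfold change in bias between time points, which we have no reason to expect.

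The remaining risk is equating arrival in blood with the moment of death. Muscle behind a blocked artery has been dying with little flow to carry its DNA away. Reopening the artery flushes that material out while relieving ischaemia in surviving muscle, so pain can ease as the marker climbs, just as with troponin. Reperfusion can also kill additional cells, and their DNA would look identical.

We should read this as a real rise in cardiac DNA, most likely dominated by washout from already damaged muscle, with a possible contribution from reperfusion injury. It doesn't mean six times more muscle has died. Next we would sample frequently over two days alongside troponin and CK-MB, relating the curves to restored flow and to infarct size and salvage on MRI. Since plasma DNA clears quickly, an early peak and rapid fall would favour washout, while sustained or renewed release would suggest continuing injury or delayed breakdown.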